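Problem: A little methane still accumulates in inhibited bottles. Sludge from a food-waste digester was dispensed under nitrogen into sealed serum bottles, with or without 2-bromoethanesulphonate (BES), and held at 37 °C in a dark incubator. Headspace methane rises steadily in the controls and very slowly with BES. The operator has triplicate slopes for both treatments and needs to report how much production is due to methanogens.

The gap between control and BES rates equals the methanogenesis that was blocked minus any extra net production that BES causes. That second term matters in oxygenated, illuminated water, where BES can stimulate methane production, possibly through photosynthetic bacteria. There, stimulation could conceal inhibition, and attribution needs separate evidence such as mcrA transcripts.

These bottles contain anoxic sludge kept in darkness. The conditions for that concern are absent, so ordinary subtraction is appropriate.

To resolve the problem, express each slope as methane per gram of volatile solids per hour, using the same linear interval throughout. Subtract the mean BES rate from the mean control rate. Calculate the standard error of this difference as the square root of the sum of the two squared standard errors. Report the result as BES-sensitive methanogenesis.

The slow remaining production most likely reflects incomplete inhibition, which makes the estimate slightly low. If that remainder matters, test a higher dose and see whether it shrinks. No further treatments are needed.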